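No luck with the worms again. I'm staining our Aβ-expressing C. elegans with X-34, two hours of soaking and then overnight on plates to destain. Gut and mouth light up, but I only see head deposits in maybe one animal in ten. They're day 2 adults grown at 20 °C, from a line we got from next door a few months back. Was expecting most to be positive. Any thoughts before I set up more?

My best bet is the strain or its growth temperature, since the bright gut and mouth show that dye is being swallowed. In order of likelihood:

1. The line may make few deposits at 20 °C, so ask next door for its name. GMC101 is usually shifted to 25 °C at L4, while CL4176 and neuronal lines may show little even when warmed.
2. The worms may be too young. Try day 4 or 5 adults.
3. The transgene may be lost or silenced. Check the marker, and thaw an early stock if it's patchy.

Run one small comparison of both temperatures and ages, using fresh 1 mM X-34 in 10 mM Tris, pH 8, with CL2006 and N2 controls. If CL2006 also fails, check your optics (about 405 nm excitation, 40× or higher). If only yours fails, confirm expression with 6E10 antibody.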